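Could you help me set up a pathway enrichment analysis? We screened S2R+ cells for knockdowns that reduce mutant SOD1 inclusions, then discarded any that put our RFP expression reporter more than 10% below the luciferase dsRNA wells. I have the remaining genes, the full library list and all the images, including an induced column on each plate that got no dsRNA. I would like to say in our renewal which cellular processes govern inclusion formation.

Your enrichment will inherit any error in the luciferase baseline, so settle that first. Even one accidental match to a fly transcript may let that dsRNA lower RFP. Knockdowns that reduce expression would then pass, and transcription or translation could masquerade as aggregation pathways.

1. From your images, calculate c as per-cell RFP in luciferase wells divided by that in the column without dsRNA. Get a confidence interval across independent runs. Your filter really allowed losses of 1 − 0.9c, which would be 37% if c were 0.7.

2. Run both conditions beside an unrelated control dsRNA with no 19-nucleotide host matches on either strand, keeping dose and induction equal.

3. If all three agree well within 10%, your list stands. If both dsRNAs fall equally, suspect the treatment generally and retain the dose-matched baseline. If luciferase alone falls, multiply your ratios by c, refilter provisionally, and retest RFP and inclusions against the clean control.

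4. Confirm genes with non-overlapping dsRNAs. Then test enrichment, using the screened library as background and correcting for multiple testing.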